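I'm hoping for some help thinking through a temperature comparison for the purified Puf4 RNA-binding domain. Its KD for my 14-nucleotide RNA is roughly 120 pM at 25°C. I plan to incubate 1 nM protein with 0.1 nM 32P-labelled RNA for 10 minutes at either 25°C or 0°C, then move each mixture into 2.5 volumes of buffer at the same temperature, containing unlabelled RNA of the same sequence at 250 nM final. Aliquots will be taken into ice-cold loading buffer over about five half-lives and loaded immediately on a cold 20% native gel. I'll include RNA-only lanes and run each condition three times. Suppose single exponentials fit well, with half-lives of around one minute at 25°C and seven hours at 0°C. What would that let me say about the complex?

Let's convert the half-lives first. Dividing ln 2 by each gives about 1.2 × 10⁻² per second at 25°C and 2.8 × 10⁻⁵ per second at 0°C. Combining the warm rate with 120 pM implies an association constant near 10⁸ per molar per second, which is fast but plausible for RNA binding.

Now we check whether the chase isolates dissociation. After the 3.5-fold dilution, we have about 0.29 nM protein facing 250 nM competitor, nearly a 900-fold excess. Rebinding of labelled RNA is therefore negligible. The ten-minute preincubation might not reach equilibrium at 0°C, but we only need enough complex to follow. Even with association thirty times slower, we would have plenty, and the starting amount doesn't set a first-order decay rate.

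Could the fast reaction keep going during sampling? Ice-cold buffer moves it towards the regime where dissociation takes hours, and we load immediately. A consistent brief delay mainly changes the amplitude.

The cold experiment lasts about 35 hours, so we should also consider RNA degradation or protein inactivation. Either would need to act over hours to distort the result, which is unlikely with clean components on ice. It would also make the complex appear shorter-lived, so it could not create the slow decay. Time-matched RNA-only lanes and an unchased aliquot would check this.

We could therefore say that the complex dissociates roughly 400 times more slowly at 0°C, with behaviour consistent with one dominant kinetic population at each temperature. That corresponds to a rough, two-point apparent activation energy of 160 kJ/mol. It also means that equilibrium titrations at low protein need about five minutes at 25°C but about 35 hours at 0°C. We would need the cold association rate or an equilibrated titration to say how much KD changes, since association may slow too.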